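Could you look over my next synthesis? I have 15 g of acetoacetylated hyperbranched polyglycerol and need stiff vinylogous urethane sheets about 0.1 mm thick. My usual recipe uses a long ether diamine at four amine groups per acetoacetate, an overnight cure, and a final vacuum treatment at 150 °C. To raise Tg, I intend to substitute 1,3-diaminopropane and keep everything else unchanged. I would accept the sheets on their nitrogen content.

Change the feed when you change the diamine. Your ether diamine forgives an excess because Tg levels off after stripping. With diaminopropane, expect a peak near stoichiometry followed by a decline. Overfeeding leaves molecules anchored at one end, and these can apparently cyclize onto their own enamine. The six-membered aminals add no crosslinks, and neither thin sheets nor vacuum at 150 °C will prevent the loss.

Before committing the resin, cast small portions at 1.0, 1.2, 1.4, 1.8 and 2.5 amines per acetoacetate, plus one at your usual four. Make matching ether diamine controls. After stripping, measure the position and breadth of each glass transition.

Collect infrared spectra before and after the vacuum treatment. Growth at 1739 and about 1238 cm⁻¹ without the ketone band at 1714 cm⁻¹ would favor aminal over unreacted acetoacetate.

Replace your acceptance test with a swelling measurement, since nitrogen can read as stoichiometric on the falling side of the curve. Swelling also helps test the explanation, for which the evidence remains indirect. Then scale up the best ratio, probably around 1.2.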